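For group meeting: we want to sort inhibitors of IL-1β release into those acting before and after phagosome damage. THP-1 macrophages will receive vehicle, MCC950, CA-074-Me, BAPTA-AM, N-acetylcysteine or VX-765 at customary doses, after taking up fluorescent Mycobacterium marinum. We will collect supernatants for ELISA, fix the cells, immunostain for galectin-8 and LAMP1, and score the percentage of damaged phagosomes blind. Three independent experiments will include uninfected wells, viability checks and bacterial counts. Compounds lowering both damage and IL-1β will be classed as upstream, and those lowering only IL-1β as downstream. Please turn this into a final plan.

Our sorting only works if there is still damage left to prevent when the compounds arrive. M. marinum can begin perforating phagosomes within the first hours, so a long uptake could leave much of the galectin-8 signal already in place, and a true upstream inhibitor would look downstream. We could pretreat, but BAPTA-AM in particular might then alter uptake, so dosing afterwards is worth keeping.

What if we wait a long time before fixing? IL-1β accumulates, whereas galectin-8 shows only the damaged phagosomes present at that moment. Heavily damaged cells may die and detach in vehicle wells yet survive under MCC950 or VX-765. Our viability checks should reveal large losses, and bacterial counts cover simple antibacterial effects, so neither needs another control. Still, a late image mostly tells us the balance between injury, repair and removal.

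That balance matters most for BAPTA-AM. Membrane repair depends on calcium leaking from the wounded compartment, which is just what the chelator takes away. Damage could therefore persist or worsen, but would our stain still show it? Galectin-8 has to be recruited in a living, drugged cell, so a low score could mean either intact membranes or failed recruitment. Its sugar binding needs no calcium, and nothing in that chemistry would warn us. There is experimental evidence, though it is limited, that BAPTA-AM can nearly abolish galectin-8 recruitment while galectin-3 still marks the damaged phagosomes. We would risk calling the chelator upstream when it had protected nothing.

We'll keep the panel and controls, but co-stain every arm and use galectin-3 as the primary damage score, counting each channel independently. Galectin-8 falling while galectin-3 holds or rises will point to failed recruitment. We'll also fix wells at dosing and a few hours later, to measure new damage before many cells detach. Compounds lowering both new galectin-3 labelling and IL-1β will be provisionally upstream, and those lowering only IL-1β will be downstream or parallel.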